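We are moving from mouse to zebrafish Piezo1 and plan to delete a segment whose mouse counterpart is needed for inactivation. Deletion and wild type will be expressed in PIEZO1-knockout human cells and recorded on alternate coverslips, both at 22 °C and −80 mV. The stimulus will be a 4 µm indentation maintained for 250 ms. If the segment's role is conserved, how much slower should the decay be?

Temperature and voltage both affect channel kinetics, but you have matched them between groups.

The harder issue is that you will time a process while its driving force is free to change. Stress dissipates in a soft body kept at one deformation. When that loss also switches the process off, the measured time can be insensitive to the mechanism you altered.

Your host cells will relax whichever species supplies the channel. I therefore suspect that the deletion will slow decay less than you hope, perhaps undetectably, and suggest falsely that the role is not conserved. I can't give you a factor.

In mammalian PIEZO1, a serious inactivation defect can coexist with normal poke decay, probably because channels deactivate as force fades. Even there labs have mixed results, so the fish channel needs its own check.

First confirm that wild type responds well to suction in cell-attached patches. If it does, test both constructs regardless of the poke result, using 500 ms steps and comparing peak-to-end ratios at pressures that nearly saturate the fish channel. Then give a strong test pulse with and without 500 ms of mild suction beforehand. A conserved role should show as more sustained current and a better-preserved test peak in the deletion. If suction works poorly, report the poke decay and leave the segment's role open.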